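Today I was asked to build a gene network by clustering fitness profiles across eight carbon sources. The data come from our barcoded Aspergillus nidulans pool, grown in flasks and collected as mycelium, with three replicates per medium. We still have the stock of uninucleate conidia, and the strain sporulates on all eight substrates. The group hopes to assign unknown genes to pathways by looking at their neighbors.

I could end up clustering noise. Flask mycelium can give replicate correlations around 0.1, perhaps because hyphae never remix, so I will check ours first. If they are that low, I will request agar cultures and sequence their newly formed conidia, hoping for about 0.6. That expectation rests on little evidence, so we will pilot it. I will average log2(final fraction / starting fraction) per gene, then subtract scores from matched glucose plates. Otherwise, mutants that simply sporulate badly would cluster together and look like a pathway.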